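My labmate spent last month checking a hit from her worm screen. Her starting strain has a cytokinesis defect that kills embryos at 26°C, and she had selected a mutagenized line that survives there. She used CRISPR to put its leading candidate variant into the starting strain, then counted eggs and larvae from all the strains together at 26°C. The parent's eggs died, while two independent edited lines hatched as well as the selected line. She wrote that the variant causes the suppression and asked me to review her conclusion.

Her conclusion stands. Testing only at the screening temperature can mislead when a suppressor needed other variants in the original line to lift embryos over the survival threshold. The recreated allele then looks nearly inactive and should be retested in half-degree steps downward.

Here, both edited lines match the selected line at 26°C, so the variant reproduces the rescue without such help. She has also run the parent alongside and confirmed the effect with independent edits. She can report that the variant is sufficient for suppression without adding a temperature series.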